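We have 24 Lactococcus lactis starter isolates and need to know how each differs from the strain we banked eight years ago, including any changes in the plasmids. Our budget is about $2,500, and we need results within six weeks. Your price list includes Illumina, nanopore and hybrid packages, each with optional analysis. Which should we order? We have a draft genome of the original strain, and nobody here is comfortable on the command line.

Order nanopore with analysis for the 24 isolates, plus hybrid with analysis for the banked strain. Lactococcus plasmids share repeats and insertion sequences that short reads struggle to resolve, so your draft probably has them in pieces. A finished genome of the original also stops errors in the draft from looking like mutations.

Your budget allows about $100 per strain, so get a quote covering extraction, comparative analysis and delivery within four weeks, leaving two for repeats. Standard analysis may mean only assembly and annotation, so specify:

1. At least 50x coverage per isolate, with current chemistry and super accuracy basecalling.
2. A rapid library preparation without size selection, which helps retain small plasmids.
3. A spreadsheet of substitutions, indels, insertion sequence movements and larger rearrangements against the original, with affected genes named.
4. A comparison of plasmid gains, losses and deletions, with absences checked against the raw reads.
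5. Annotated GenBank files, which open in the free SnapGene Viewer without any command line work.

If hybrid for all 25 fits the budget, take it, since nanopore alone can make errors at methylated sites and long runs of one base. If nanopore is too expensive, choose Illumina for the 24 and keep the hybrid reference. That finds point mutations and plasmid losses well, but gives a poorer picture of new or rearranged plasmids. Keep the analysis whichever you choose.

Streak the banked strain now to check that it revives. Grow one colony of each strain overnight in M17 at 30 °C without shaking, using 0.5% lactose, or glucose for any that no longer ferment it. Keep subculturing to a minimum because plasmids are easily lost, and freeze a glycerol stock from each culture you submit. Send the draft genome too, as an identity check, and confirm any difference you plan to act on by PCR and Sanger sequencing.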